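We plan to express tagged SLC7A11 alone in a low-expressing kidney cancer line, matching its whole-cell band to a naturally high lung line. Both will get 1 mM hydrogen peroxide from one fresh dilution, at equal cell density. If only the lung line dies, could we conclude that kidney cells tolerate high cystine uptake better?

Uneven peroxide dosing is the obvious concern, but your shared dilution and equal density answer it. I would look instead at adding one claimant to a pool that stays fixed, since whatever one claimant gets, another loses. There is a loose arithmetical parallel in tumour expression analysis, where signal credited to one T cell type is withheld from a similar type.

Your pool is SLC3A2, which brings SLC7A11 and several other transporters to the surface. Your kidney cells may therefore have only moderate uptake. Moderate uptake can protect against this dose while high uptake increases death, so you could mistake a difference in transport for a difference in tissue.

Added SLC7A11 tends to import less cystine than an equal amount of endogenous protein, probably because of that competition. Before concluding anything, make several expression levels and measure [14C]cystine uptake per cell beside the lung line, without peroxide, which itself raises uptake. Challenge the line whose uptake matches, and expect its band to be stronger.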